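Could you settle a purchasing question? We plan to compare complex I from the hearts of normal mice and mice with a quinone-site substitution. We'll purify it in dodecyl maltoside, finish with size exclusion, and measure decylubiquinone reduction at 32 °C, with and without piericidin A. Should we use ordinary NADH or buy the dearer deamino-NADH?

You will be crediting all consumption of a common substrate to one enzyme. That overstates its activity whenever the preparation holds another consumer, which a blank without protein cannot reveal.

It happens in the yeast Yarrowia. There the alternative dehydrogenase NDH2 can follow complex I through nickel-affinity and size-exclusion columns in varying amounts, making dead mutants look active and piericidin-resistant. Those preparations need deamino-NADH, which NDH2 essentially ignores.

But the source must make NDH2 in the first place, and mammals don't. Your mouse hearts have none to carry over, so use ordinary NADH. Start the reactions with 200 µM, fit the linear fall in absorbance, and compare the two genotypes at equal enzyme concentration, with the piericidin wells you have already planned.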